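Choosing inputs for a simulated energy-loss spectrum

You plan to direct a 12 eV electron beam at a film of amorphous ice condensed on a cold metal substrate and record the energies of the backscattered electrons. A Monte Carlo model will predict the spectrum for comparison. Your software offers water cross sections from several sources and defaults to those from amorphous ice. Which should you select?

No change is needed. Ice elastic values cause trouble when borrowed for thermalization in liquid water, where they give longer distances than radiolysis supports. For that task, you would begin with liquid-derived data and check both sets yourself, since laboratories' findings differ.

Your target, however, is itself amorphous ice. The default cross sections were extracted from that material in a backscattering geometry, and they reproduce spectra of this kind. A mismatch in the liquid, whatever causes it, gives no reason to replace them. Select the ice set, unscaled, and calculate the spectrum.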